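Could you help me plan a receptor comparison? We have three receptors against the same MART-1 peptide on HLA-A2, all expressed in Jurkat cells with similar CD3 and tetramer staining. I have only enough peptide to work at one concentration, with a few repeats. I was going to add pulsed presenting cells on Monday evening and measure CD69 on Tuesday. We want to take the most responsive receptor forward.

Set up on Monday morning and harvest 4 hours later. By Tuesday, CD69 may have plateaued in all three lines, making a receptor that needs around ten times more peptide look as good as your best. Run triplicates, stop vehicle and anti-CD3 controls at the same moment, and rank by CD69 brightness and percentage positive, provided the anti-CD3 responses match. Four hours is only a lightly tested starting point, so first try 2, 4, 6 and 20 hours, choosing a time when the leading line has cleared background but is still increasing.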